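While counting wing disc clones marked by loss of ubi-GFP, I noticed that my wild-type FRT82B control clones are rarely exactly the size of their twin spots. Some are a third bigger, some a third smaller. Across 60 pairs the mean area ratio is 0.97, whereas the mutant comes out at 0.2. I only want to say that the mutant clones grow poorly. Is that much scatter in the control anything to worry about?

No, that scatter is normal. Sister clones differ by chance in cell division and death, and outlining them adds some error. A control mean of 0.97 against 0.2 for the mutant clearly supports saying that the mutant clones grow poorly.

Plot every pair's ratio for both genotypes, and give the numbers of pairs and discs. If you want a P value, a Mann-Whitney test on the mean ratios per disc will do. Report any twin spots with no surviving mutant clone too, since leaving them out understates the defect.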